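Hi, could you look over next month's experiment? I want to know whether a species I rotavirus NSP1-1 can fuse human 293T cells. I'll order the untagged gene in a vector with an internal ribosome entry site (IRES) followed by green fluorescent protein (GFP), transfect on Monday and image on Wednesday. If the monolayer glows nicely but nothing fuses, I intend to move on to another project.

Please don't abandon it on that evidence. Two species I NSP1-1 proteins give no detectable fusion in green 293T cells from IRES-GFP at about 48 hours, yet fuse weakly at 18 hours when expressed alone. I can't tell you whether the vector or the wait matters.

Accept clear fusion on Wednesday. Otherwise, repeat beside the untagged gene alone in the same backbone, with equal DNA and separate wells for 18 and 48 hours. Include empty vector, a known fusion protein and a GFP plasmid. If either version fuses, keep the project.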